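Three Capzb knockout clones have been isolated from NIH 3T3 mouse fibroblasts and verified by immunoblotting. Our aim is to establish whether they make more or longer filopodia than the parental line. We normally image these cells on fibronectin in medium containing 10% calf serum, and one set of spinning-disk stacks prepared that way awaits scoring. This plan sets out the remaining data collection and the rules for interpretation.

**Design.** All four lines will be seeded sparsely on untreated glass, poly-L-lysine and fibronectin (20 µg/mL, one hour), always in 10% serum. The first two surfaces are primary. Our existing stacks could give a false negative, because knockout fibroblasts that are rich in filopodia when loosely attached can instead fill with stress fibers on fibronectin.

**Measurement.** A pilot will identify the earliest time at which every line has attached and parental spreading has leveled off. Cells will then be fixed gently with warm 4% paraformaldehyde for 20 minutes and labeled for filamentous actin and vinculin. We will score filopodia number and length in unsaturated stack projections.

**Comparison.** Each clone's mean will have the parental mean from the same surface subtracted from it. We will then compare these effects between surfaces. No effect size is assumed, since the increase under weak adhesion is not well quantified.

**Interpretation.** Few filopodia alongside heavy stress fibers and enlarged adhesions will suggest masking. A negative verdict requires no increase on the primary surfaces too, and a positive one requires movies showing outward growth. Either verdict will specify the surfaces tested.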